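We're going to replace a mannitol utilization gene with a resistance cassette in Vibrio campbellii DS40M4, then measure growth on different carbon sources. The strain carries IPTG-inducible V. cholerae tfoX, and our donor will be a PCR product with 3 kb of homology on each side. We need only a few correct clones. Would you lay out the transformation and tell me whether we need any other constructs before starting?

You have everything you need. Extra constructs come into play when a Vibrio gives only sparse transformants after tfoX induction. Then co-expressing qstR can help, as can deleting luxO in a quorum-defective host. Your host is DS40M4, which transforms strongly with tfoX alone, so the standard procedure applies.

1. Grow the strain at 30°C in LB supplemented with 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl. Maintain selection for the plasmid and induce with 100 μM IPTG.
2. Dilute the induced cells into 28 g/liter Instant Ocean and add 300 ng of your PCR product. Your 3 kb arms work in this species. Set up the usual tube without DNA.
3. After incubation and recovery, plate on selective medium, and plate dilutions on nonselective medium.
4. Record the frequency as the resistant count divided by the viable count.

Restreak a few resistant colonies, confirm the replacement by PCR as you normally would, and move on to your growth curves.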